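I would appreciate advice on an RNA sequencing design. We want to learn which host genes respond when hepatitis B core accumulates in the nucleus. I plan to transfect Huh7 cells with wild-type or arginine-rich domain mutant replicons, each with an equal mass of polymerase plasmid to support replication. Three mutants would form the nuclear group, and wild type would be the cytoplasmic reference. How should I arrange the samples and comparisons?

Settle the polymerase dose before making libraries. According to reports in this system, too much helper weakens nuclear accumulation. Your equal-mass mixture could shrink the very contrast you want to sequence, making a real host response look absent.

1. Begin with helper at less than 20% of replicon mass, for example 0.25 µg per 2 µg. This is a usable starting point rather than a demonstrated optimum.
2. Pilot a known nuclear mutant and wild type, each with and without helper. Hold replicon mass constant and make up the difference with empty vector.
3. Fix at your intended RNA harvest time, stain with a single antibody, and have coded samples scored for the proportion of positive cells with mainly nuclear core.
4. Compare core abundance on a Western blot and bring it into line before interpreting differences. Check transfection efficiency too, since bulk RNA includes untransfected cells.
5. Keep the dose if both constructs retain their nuclear share. Otherwise, reduce it and retest.
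6. Assign groups from measured localization. Wild-type core can be substantially nuclear in Huh7 cells, especially soon after transfection or at low expression, so it may not be a cytoplasmic reference. Count a mutant as cytoplasmic only if that also holds without helper.
7. Collect RNA from at least three independent transfections of every construct, with and without helper, staining a sister well each time. Add vector-only and polymerase-only samples, and balance conditions across library batches.
8. Compare each mutant with wild type within each helper condition, then test whether those differences depend on helper.

Expect incomplete restoration of DNA synthesis. The core mutations themselves may be responsible, so do not raise the dose just to close that gap. Run the imaging pilot first, and sequence the mutants that prove more nuclear than your matched wild type.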